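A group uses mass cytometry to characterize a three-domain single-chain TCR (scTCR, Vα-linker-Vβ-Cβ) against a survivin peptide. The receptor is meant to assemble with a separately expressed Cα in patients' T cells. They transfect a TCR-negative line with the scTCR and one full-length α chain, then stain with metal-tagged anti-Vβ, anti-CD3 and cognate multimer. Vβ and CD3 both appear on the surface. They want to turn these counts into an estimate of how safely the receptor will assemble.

Start from what produces a count. The scTCR needs a Cα to reach the surface efficiently, and nearly any full-length α can lend one. Surface Vβ therefore depends on both the tendency to pair and the supply of free α. Here all the α is free. In a patient's cell, β chains capture α while the supplied Cα occupies the scTCR. The present counts may thus overstate mispairing severalfold, and rejection must rest on what survives those competitors.

The necessary samples follow from this. The scTCR alone sets the floor, F. Adding Cα gives intended assembly, I. Adding α instead gives uncontested rescue. Adding α with full-length β gives contested rescue, C. Use a nonparental β from another Vβ family, so that it neither recreates the receptor nor binds your antibody. Subtracting the floor and scaling the Vβ signals gives:

Index = (C − F)/(I − F).

Repeat with the parental α and several unrelated human α chains, which compete unequally. Mouse α chains exaggerate pairing with mouse Cβ.

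Next, combine scTCR, α and Cα, with and without β. Correct assembly now contributes Vβ, and ordinary αβ receptors contribute CD3, so use multimer to see how much binding survives.

Binding still cannot reveal whose Vα is working, because an scTCR that merely borrows Cα also binds. Remove that contribution with a CDR3α point mutation, verifying that the mutant with Cα reaches the surface without binding multimer. Run it through the same mixtures. Any binding restored by intact parental α must reflect Vα replacement.

Prefer a low index, little restored binding and strong surviving unsilenced binding. The index is unvalidated and the evidence is thin, so judge against replicate variation. Confirm in primary T cells, comparing mutant plus parental α with mutant plus Cα, by staining and by responses to titrated peptide and processed antigen. If replacement persists, try a disulfide from Vα to the linker's C-terminal end. Passing does not establish clinical safety.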